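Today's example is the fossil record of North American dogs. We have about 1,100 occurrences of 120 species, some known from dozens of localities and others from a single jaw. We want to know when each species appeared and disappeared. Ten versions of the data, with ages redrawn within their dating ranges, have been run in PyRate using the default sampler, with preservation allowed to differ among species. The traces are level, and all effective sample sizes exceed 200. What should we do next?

Keep the model as it is, make the ordinary check that the ten replicates agree, and combine them after burn-in. Then report each species' origination and extinction times with credible intervals. Dogs differed in abundance, range and habitat, so it makes good sense to let their preservation rates differ through the Gamma option, -mG.

Some of you may have heard that this option is risky. That warning concerns datasets with thousands of taxa, where people switch to Gibbs sampling of origination and extinction times to finish in reasonable time. When Gibbs sampling and -mG are used together, each chain can look settled while different replicates give very different preservation rates, probably because they mix poorly. In that setting you would leave -mG out unless long independent runs agreed.

But look at how our dogs were analysed. We used the default sampler, which is Metropolis-Hastings, and it handles 120 species comfortably. The troublesome combination never occurs here. Removing -mG would throw away a realistic part of the model for no benefit.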